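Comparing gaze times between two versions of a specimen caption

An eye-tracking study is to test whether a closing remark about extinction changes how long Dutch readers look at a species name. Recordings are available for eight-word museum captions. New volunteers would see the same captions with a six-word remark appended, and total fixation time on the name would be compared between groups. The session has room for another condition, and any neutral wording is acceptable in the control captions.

Give the control captions a neutral six-word ending, and randomly assign new volunteers to the two versions during the same weeks. Keep the species name in the same position. Count every word when matching, including those after the name.

Why the stored recordings fall short: they differ from the new ones in caption length and testing date as well as in the mention of extinction. In online Czech experiments where people uncover masked sentences by keypress and type an answer after each, groups given lengthened sentences spend about a quarter less time on the unchanged words than groups given short ones. That gap comes from groups tested at different times, and it is not established for Dutch or for eye movements. If it carries over, you would conclude that extinction remarks draw attention away from the name when any ending might do the same.

When to test further: if a neutral ending would spoil the question, first randomize readers to short and long captions without the remark. Here matching costs nothing, so write the endings and record both conditions together.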